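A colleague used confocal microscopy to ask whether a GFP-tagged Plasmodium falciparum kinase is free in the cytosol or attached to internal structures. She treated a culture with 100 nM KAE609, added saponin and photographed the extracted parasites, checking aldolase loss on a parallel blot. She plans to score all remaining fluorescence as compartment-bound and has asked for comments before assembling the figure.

The scoring should wait for a 1 µM sample. Aldolase reports only its own escape. Another freely cytosolic enzyme can remain partly inside at 100 nM, although that is roughly a hundred times the growth EC50, and a microscope will record it just as a blot would. Such an enzyme can wash out fully at 1 µM while mitochondria and apicoplasts keep their fluorescence.

She should repeat the experiment with 2 h exposures to vehicle, 100 nM and 1 µM, using synchronized trophozoites aged 30–34 h in normal-sodium medium. Saponin goes directly in at 0.05%, from a lot shown to liberate aldolase only with drug. Any leftover aldolase should send her back to the smear and the detergent before she considers a higher dose.

After two PBS washes, she should image unfixed cells on poly-lysine within about 15 minutes, with identical settings and soluble organelle markers. Fluorescence surviving 1 µM suggests an organellar or membrane-associated pool. Support for this dose is narrow, and large complexes need separate validation, so a cytosolic version of her kinase should be shown to clear.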